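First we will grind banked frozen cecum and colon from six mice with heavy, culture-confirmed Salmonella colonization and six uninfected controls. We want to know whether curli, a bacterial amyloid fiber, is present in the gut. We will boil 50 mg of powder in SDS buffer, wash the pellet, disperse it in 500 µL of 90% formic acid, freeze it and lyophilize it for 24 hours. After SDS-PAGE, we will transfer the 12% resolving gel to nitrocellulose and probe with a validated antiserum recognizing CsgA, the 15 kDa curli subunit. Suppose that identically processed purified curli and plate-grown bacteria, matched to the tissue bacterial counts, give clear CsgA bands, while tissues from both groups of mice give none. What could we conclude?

A band at 15 kDa requires curli to survive the washes, come apart into subunits and reach the membrane in sufficient quantity. Boiling SDS may remove a little CsgA, but mature fibers resist it well, and your controls would show that this loss is tolerable. They would also establish that the antiserum and transfer work.

Could the tissue neutralize the acid? Your 500 µL contains about 12 millimoles of formic acid, while 50 mg of tissue offers at most tens of micromoles of buffering groups. Water in the pellet would dilute it only modestly, so there is plenty of acid.

Having enough acid does not ensure complete disassembly, though. Fibers formed in the gut may be packed with cellulose, DNA, mucus and other insoluble debris, which could shield them or encourage reaggregation during drying. A fiber broken into large pieces still yields almost no monomer. Those pieces would stay in the wells or stacking gel, and you are transferring only the resolving gel. You could therefore discard most of the curli, while purified and plate-grown fibers give clear bands even if only part of each dissolves. Neither control tests fibers assembled in the gut.

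Matching bacterial counts also leaves the amount of curli unmatched. If only a tenth as many cells make it in the gut as on plates, the signal starts tenfold lower, and incomplete release could push it below detection.

You could conclude only that this extraction released no detectable CsgA monomer from the tissues. I am confident that this would not establish that curli is absent, although I cannot say how much would be trapped. Before using the banked samples, arrange to transfer the whole gel, including the wells and stack, and spike a dilution series of curli into uninfected powder to estimate your detection limit. Signal at the top of the gel in infected mice alone would then point to curli that had resisted disassembly.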